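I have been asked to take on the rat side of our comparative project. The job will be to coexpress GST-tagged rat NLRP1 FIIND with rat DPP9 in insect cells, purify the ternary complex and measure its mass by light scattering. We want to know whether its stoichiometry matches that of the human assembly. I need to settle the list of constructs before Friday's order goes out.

I should order a SUMO–UPA construct as well and coexpress it from the start. I'll align rat with human and fuse SUMO directly to the equivalent of residue 1213, so that SUMO removal in the cells leaves the native UPA N-terminus.

My reason comes from human FIIND M1184V in Sf9 cells. It cleaves itself, brings down DPP9 and coelutes with it, yet SEC–MALS gives only the DPP9 dimer unless UPA is supplied separately. If rat behaves likewise, I could mistake a shortage of UPA for a species difference.

The requirement is unproven for rodent proteins, and even the human results differ from one lab to another. So I'll make a small side batch without SUMO–UPA and take both through GST capture, tag cleavage, gel filtration and SEC–MALS. I'll calculate the expected masses from the rat constructs, using the human figures as a guide: about 250 kDa assembled and 200 kDa for DPP9 alone.

SUMO–UPA stays in unless the side batch gives the heavier species and I confirm what it contains. Three constructs go on Friday's order.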